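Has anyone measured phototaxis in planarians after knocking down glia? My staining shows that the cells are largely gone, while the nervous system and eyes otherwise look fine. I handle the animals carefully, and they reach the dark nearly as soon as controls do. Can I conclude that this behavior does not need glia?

You can't yet, because rested worms can hide a defect that appears after sustained stimulation. Record a baseline, then give both groups 20 minutes on an orbital shaker at 50 to 100 rpm under a direct LED lamp, without heating them. Don't substitute a few seconds of vibration. Retest at once and compare the change in knockdowns with the change in controls, including animals that never arrive. Depleted worms may now lag or fail while controls cope. The evidence is still slim, so try your settings on spare controls first and ease off if they struggle.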